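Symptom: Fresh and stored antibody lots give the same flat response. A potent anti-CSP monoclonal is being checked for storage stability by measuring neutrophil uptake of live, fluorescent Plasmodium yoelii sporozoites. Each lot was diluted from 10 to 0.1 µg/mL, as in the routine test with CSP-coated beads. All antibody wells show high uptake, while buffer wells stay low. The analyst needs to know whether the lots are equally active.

Likely cause: Every dilution may be saturating. Coated beads can greatly understate potency, and an antibody needing about 1 µg/mL on beads can work on sporozoites at a few ng/mL. A lot could therefore lose much of its activity and still look normal. The highest doses may also kill parasites directly.

Remedy: Make your old bottom concentration the new top. Run six fivefold steps starting at 100 ng/mL, giving 100, 20, 4, 0.8, 0.16 and 0.032 ng/mL. Give 10,000 sporozoites 25 minutes with antibody at 37°C, spin them together with as many neutrophils, and allow 25 minutes more. Use one parasite preparation and one well volume for all lots.

Verification: Look for uptake that declines toward the buffer control, then compare lots using closer dilutions around the midpoint. Test viability at the top dose without neutrophils.

If the problem persists: Dilute further. Support for this starting range is thin, and your antibody and species may differ. Go higher only if the new curve is still rising at its top.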